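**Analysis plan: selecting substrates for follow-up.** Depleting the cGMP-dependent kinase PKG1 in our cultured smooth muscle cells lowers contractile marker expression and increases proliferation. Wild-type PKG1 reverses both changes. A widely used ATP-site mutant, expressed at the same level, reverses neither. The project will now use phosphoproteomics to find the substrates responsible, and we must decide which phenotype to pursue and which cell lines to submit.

We will inactivate PKG1 through independent mechanisms before committing either phenotype to a substrate search. The ATP-site substitution may disturb conformation or partner binding despite normal expression. If that explains its failure, phosphoproteomics would still return many changed sites, although none need cause the phenotype.

1. **Build the panel.** The priority is a single substitution at a direct cGMP contact in the regulatory region. We will avoid motifs that may hold domains together. A second ATP-site mutant would add little because it could share the first one's defect.
2. **Add a fragment.** We will remove the catalytic domain while keeping the partner-binding region whole.
3. **Match expression.** We will deplete endogenous PKG1 through its untranslated region and express all variants at comparable levels, alongside wild-type and empty-vector controls.
4. **Measure activity.** We will assay VASP phosphorylation with and without a cell-permeable cGMP analog, both in cells lacking PKG1 and in our experimental cells. Variants retaining basal activity will not count as inactive.
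5. **Tabulate activity against rescue.** Markers and proliferation will be scored separately, since their requirements may differ.
6. **Challenge any rescuer.** A cGMP-contact mutant retains its catalytic site, and one reporter can miss weak or selective phosphorylation. We will examine additional substrates and test the fragment in knockout cells.
7. **Test explanations for failure.** Any claim of altered partner binding will require co-immunoprecipitation.

Rescue will carry more weight than failure. If even one verified inactive variant restores a phenotype, we will treat catalysis as probably dispensable for it and investigate binding partners. If all mechanistically distinct inactive variants fail, that phenotype will advance to phosphoproteomics, with the catalytic requirement described as plausible but unproven. We will then submit wild-type cells and both classes of inactive point mutant, prioritizing sites lost in both.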